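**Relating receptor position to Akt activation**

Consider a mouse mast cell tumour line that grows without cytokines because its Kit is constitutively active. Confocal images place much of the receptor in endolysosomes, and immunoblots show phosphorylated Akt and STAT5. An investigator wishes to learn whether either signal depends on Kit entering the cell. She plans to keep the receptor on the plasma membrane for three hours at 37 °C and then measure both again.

Two entry routes must be closed together. When only clathrin uptake is inhibited, mutant Kit appears to switch to a raft pathway that promotes its ubiquitination and destruction. Within three hours, weaker Akt phosphorylation could simply reflect a shortage of receptor.

1. Prepare parallel imaging and lysis cultures with vehicle, 50 µM Pitstop 2, 1 µg/mL fresh, light-protected filipin, or both drugs added simultaneously.
2. After three hours, fix the imaging set in 4% paraformaldehyde for 20 minutes, permeabilise, and stain for Kit.
3. Blot the lysates, separating mature Kit (about 160 kDa) from its precursor (about 145 kDa).
4. Divide the mature signal by PI3K p85 and compare with vehicle.

Accept retention only when Kit outlines the cell and its mature band is preserved. Evidence for this rescue is thin and laboratories disagree, so establish it in your own line.

Then normalise each phosphoprotein to its total, using filipin alone to reveal effects of cholesterol disruption. Lower Akt phosphorylation with unchanged STAT5 is the prediction to be tested.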